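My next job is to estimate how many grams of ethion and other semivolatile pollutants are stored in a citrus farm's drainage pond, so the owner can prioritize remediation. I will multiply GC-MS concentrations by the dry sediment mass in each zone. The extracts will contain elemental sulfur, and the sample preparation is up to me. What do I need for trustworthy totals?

Any cleanup loss shrinks my totals proportionally. Picking tetrabutylammonium sulfite just because copper powder carries a pesticide warning could backfire, since in solvent it recovers more semivolatiles poorly than coarse copper does. Acid-activated, rinsed granules also leave roughly 80–90% of ethion after a refrigerated night in clean solvent. Pond extract may behave differently, so I'll spike some, add copper until it stops tarnishing, refrigerate overnight, and measure recovery after subtracting a treated, unspiked portion. With acceptable recovery and no remaining sulfur, I'll base the inventory on copper. Otherwise, I'll test sulfite and take whichever performs better.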